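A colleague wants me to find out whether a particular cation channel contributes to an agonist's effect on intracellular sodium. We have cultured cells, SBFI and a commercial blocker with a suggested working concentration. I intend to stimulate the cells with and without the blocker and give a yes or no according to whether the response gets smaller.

A "no" would assume that the blocker adds nothing to the signal. TPPO breaks that assumption in HGT-1 cells: at 500 μM it lifts the SBFI signal about as far as caffeine does, and together they give roughly twice as much. Yet most of caffeine's response disappears when TPPO's target, TRPM5, is knocked down. My own hunch is that TPPO acts on other ion channels, though I wouldn't dismiss its solvent.

Our cells and drug may be fine, but I need to see the blocker by itself. I'll run matched solvent, agonist, blocker and the combination together, at the suggested concentration and two below it. Blocker wells without dye will reveal any optical contribution.

I want a concentration that should still block while disturbing neither resting signal nor background. With one, I can set combination minus blocker against agonist minus solvent and count a reduction as support for the channel. Without one, I'll knock the channel down, verify the loss, and answer my colleague from the comparison with mock and non-targeting controls.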